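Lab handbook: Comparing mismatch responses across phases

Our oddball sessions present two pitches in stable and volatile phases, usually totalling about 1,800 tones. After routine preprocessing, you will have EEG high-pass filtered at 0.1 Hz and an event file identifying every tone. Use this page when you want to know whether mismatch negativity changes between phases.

The target here is a difference of differences, which is smaller than the overall mismatch and has roughly twice its error. The usual requirement of five identical predecessors leaves about 50–60 trials per cell and can miss it.

1. Require only two identical predecessors in all phases. At 85:15 probabilities, this nearly doubles the usable deviants.
2. Label qualifying changes as deviants and third tones of runs as standards, because this balances counts.
3. Count each cell's trials, n. Interaction error equals σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), and residual drift inflates the trial noise σ. Filtering harder risks distorting components.
4. Prespecify this analysis, including central channels around 200 ms, so that results cannot steer your choices.
5. Repeat with five predecessors and compare confidence intervals. A similar but less certain estimate suggests inadequate power, however clear the overall mismatch.
6. Match preceding run lengths across phases, because repetition alone could create a difference.
7. Report both rules, since evidence favouring two covers only one paradigm in young men.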